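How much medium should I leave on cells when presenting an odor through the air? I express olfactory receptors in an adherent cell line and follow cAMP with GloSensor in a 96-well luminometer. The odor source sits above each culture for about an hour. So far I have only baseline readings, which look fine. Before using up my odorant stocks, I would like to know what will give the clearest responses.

The light you record depends on the condition of the cells and reporter as well as on how much odorant reaches them. A shallower layer shortens the diffusion path, yet the response gets smaller. At 20 µL, expect something like a third of what 50 µL would give. Evaporation, osmotic stress or a smaller substrate supply might be responsible.

Begin with 50 µL, roughly 1.6 mm of liquid, and make it identical across the plate. Do this even for hydrophobic odorants.

That recommendation rests on few receptors, and the best volume could be higher. To find yours:

1. Prepare volumes 10 µL apart, going past 50 µL if the odor source stays clear of the liquid.
2. Include unstimulated wells at each volume, and subtract their signal at every time point.
3. Divide each difference by the peak difference at 50 µL and multiply by 100.
4. Compare the peaks over three or more independent experiments.

Run a fresh series if you switch reporters, humidify the chamber or move to very short exposures.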